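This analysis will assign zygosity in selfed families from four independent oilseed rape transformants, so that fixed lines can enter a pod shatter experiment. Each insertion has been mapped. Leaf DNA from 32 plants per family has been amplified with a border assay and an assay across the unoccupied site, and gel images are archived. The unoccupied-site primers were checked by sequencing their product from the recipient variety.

Scoring two bands as hemizygous is customary, but it can conceal homozygotes: with both targets interrupted, primers that behave perfectly on wild-type DNA may amplify an equally long homeolog. We will therefore sequence the unoccupied-site product from the two-band plants themselves and inspect bases distinguishing the subgenomes. Target sequence will support hemizygosity. Consistent homeolog sequence will indicate probable homozygosity, to be confirmed by band loss with more selective primers. Where products are on target but twelve or more carriers include no homozygote (chance below 1%), we will suspect an abnormal insertion and prefer another event.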